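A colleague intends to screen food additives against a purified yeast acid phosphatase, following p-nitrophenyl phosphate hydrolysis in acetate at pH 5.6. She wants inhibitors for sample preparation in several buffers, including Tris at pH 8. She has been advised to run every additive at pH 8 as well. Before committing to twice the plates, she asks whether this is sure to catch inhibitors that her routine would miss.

Yes, for additives that measurably inhibit under the added assay conditions, provided the enzyme's control rate there is clearly above the blank. She would be observing that inhibition directly. Two conditions cannot vouch for every other buffer or substrate.

Her routine would discard anything that inhibits only at pH 8. Such behaviour is real: cyclic AMP inhibits the bacterial enzyme Hel there, despite stimulating it at pH 5.6. It is not universal, since the same ligand inhibits N-terminally tagged AphA, a related phosphatase, in both conditions. The yeast enzyme may or may not yield extra hits.

She should take the advice and test each additive at 100 µM in both buffers, each with additive-free controls and enzyme-free blanks. Timed 60 µL samples go into 100 µL of 3 M NaOH for reading at 405 nm, and each corrected linear rate is divided by its matching control. If extra time or enzyme produces no activity at pH 8, acid alone will do. Otherwise she should keep reproducible hits from either assay and confirm them in her sample buffers.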